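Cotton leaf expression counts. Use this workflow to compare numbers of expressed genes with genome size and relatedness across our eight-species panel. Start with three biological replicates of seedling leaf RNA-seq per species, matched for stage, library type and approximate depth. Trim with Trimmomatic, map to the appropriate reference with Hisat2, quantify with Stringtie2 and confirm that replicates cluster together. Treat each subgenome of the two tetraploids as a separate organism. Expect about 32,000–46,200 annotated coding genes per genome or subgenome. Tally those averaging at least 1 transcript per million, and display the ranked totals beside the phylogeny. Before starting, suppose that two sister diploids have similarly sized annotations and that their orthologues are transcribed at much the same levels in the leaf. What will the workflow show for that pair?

The two sister diploids will have very similar numbers of expressed genes and should sit close together in the ranking, as they do on the phylogeny.

Each total depends on how many coding genes are annotated and what fraction of them reach 1 transcript per million (TPM). The annotations are similar in size, and orthologues transcribed at much the same levels will receive similar TPM values, so most will fall on the same side of the threshold in both species. Matching stage, library type and depth gives them comparable chances of detection, while mapping each to its appropriate reference avoids penalising one for sequence divergence.

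The cutoff does leave out weakly expressed genes, so it is reasonable to ask whether it could separate the pair artificially. For that to happen, one species would need a large set of genes just below 1 TPM whose counterparts lie just above it in the other. That would be a systematic difference in expression, which these sisters do not have. Both lose essentially the same weakly expressed tail. Individual borderline genes will cross the line through sampling noise, but they will do so in both directions and largely cancel, and averaging three replicates reduces that scatter further. Raising or lowering the threshold would move both totals together.

In the finished figure, expect two bars of nearly equal length beside the sister branches, each well below its annotated total because many genes are silent or barely active in seedling leaves. Either species may come out slightly ahead, and another genome with a similar count could fall between them. Report the pair as expressing comparable numbers of coding genes at a mean of at least 1 TPM.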